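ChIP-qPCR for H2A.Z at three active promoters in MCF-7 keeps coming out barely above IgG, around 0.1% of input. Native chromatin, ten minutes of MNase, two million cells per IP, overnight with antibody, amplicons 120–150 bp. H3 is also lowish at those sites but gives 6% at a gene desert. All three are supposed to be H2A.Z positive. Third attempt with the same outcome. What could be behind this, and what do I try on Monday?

My best bet is that you're losing the promoter nucleosomes before the IP. H2A.Z nucleosomes at active promoters are unusually sensitive to MNase and salt, and your low H3 there fits. The 6% at the desert shows that the basic IP works, although it says nothing about the H2A.Z antibody.

These are the causes I'd consider, in order:

1. The nucleosomes are overdigested or falling apart. Reduce the enzyme, and fix with 1% formaldehyde for 10 minutes to hold them together. If you stay native, keep everything cold and avoid high-salt washes.
2. The amplicons miss the protected DNA. A 120 to 150 bp product needs almost the whole nucleosome, and one spanning the depleted region mostly reports on histone-free DNA. Design 60 to 80 bp products centered on the +1 and +2 nucleosomes, using published MCF-7 H2A.Z tracks.
3. The antibody is poor in ChIP. Compare it with a ChIP-validated one against the C terminus, since N-terminal acetylation at active promoters can block some antibodies.

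Order the primers now, and start Monday with your leftover input. Run it on a gel, then compare promoter and desert Cts against equal amounts of undigested genomic DNA. Mostly mononucleosomes or smaller, with promoters selectively delayed by several cycles, means those templates are being cut or lost. If short amplicons rescue enrichment in your old ChIP DNA, you may need nothing more.

Otherwise, prepare native and fixed cells side by side, and digest each with your usual dose, a quarter and a sixteenth for ten minutes. Stop with EGTA and choose a ladder of mainly one to three nucleosomes, briefly sonicating the fixed samples to release chromatin. Run H2A.Z, H3 and IgG, and judge H2A.Z relative to H3, expecting promoters well above the desert.

If H3 recovers but H2A.Z doesn't, change the antibody. If both stay low, switch to fixed chromatin sonicated to 200 to 500 bp, which tolerates your existing primers.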